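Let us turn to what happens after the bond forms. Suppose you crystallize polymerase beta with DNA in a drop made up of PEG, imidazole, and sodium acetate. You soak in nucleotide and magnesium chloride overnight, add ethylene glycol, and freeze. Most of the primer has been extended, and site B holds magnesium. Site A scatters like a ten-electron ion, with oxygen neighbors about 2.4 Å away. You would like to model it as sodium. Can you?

Yes, you can. Long distances are misleading when crystals were grown in plenty of calcium. That ion has sodium-like bond lengths and can still dominate site A despite abundant product and magnesium at B, so those crystals need a mixed calcium/magnesium model tested first.

Now read our ingredients again. The only metals supplied were sodium and magnesium, leaving no calcium to linger. Both ions have ten electrons, so geometry decides, and 2.4 Å fits sodium better than magnesium's 2.1 Å. Build sodium, refine with loose restraints, and inspect the difference map as usual.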